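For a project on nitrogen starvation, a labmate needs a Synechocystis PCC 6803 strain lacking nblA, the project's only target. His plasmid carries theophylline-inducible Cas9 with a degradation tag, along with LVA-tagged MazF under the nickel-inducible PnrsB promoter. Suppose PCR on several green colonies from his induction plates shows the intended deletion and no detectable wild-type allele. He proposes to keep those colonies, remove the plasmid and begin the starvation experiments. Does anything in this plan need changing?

Nothing needs changing, because those colonies would be the mutant he needs.

Tagged Cas9 becomes a problem in Synechocystis when the edit is harder. It rarely edits any site when three are targeted together, and it can fail on a deletion of about 2 kb that untagged Cas9 completes. The likely explanation is that too little Cas9 is present after induction. For a new project, the starting design is therefore untagged Cas9 behind Ptrc, its full leader and riboswitch B, which is more versatile although it does not deliver every edit.

Here, however, nblA is the only target, tagged Cas9 is enough to delete it, and the PCR shows the deletion with no detectable wild type. Raising expression would mean building another plasmid to obtain a strain he already has. He can proceed as follows.

1. Keep the green, unbleached colonies with the correct PCR result, and record the genotype of each. Loss of the wild-type allele is the evidence that counts in an organism with many chromosome copies.

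2. Do not reject them if survival on theophylline was high. At nblA, editing starts without inducer, and most cells survive induction and are fully edited.

3. Plate the chosen clones on 10 μM nickel without the selecting antibiotic. Nickel induces MazF, which selects against cells that retain the plasmid, and omitting the antibiotic lets those that have lost it grow.

4. Pick several colonies and confirm plasmid loss by PCR. Expect roughly a quarter to three quarters to be cured, so growth on nickel is not enough to identify them.

5. Grow up and store a clone that has the deletion and lacks the plasmid.

He should leave his Cas9 design as it is and start the starvation experiments with that clone.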